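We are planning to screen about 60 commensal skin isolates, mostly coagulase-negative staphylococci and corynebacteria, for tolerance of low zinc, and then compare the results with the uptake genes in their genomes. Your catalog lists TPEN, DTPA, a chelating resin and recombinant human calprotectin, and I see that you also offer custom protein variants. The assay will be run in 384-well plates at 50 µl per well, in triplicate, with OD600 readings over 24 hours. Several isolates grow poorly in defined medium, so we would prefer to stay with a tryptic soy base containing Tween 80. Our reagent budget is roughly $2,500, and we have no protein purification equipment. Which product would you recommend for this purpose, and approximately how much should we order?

We recommend TPEN, and 100 mg will cover the screen and repeats. It works in tryptic soy with Tween 80 and should leave most of your budget free. Each condition takes 9 ml across 60 isolates in triplicate, so a full titration uses only a few milligrams.

Prepare a 25 mM stock in DMSO and pilot about 2 to 250 µM on six varied isolates. Then screen eight concentrations, including zero, which fills four to five plates. Keep the solvent level and medium lot constant, and calculate each isolate's IC50 from area under the curve relative to its untreated control. Include equimolar zinc add-back, with iron and manganese comparisons for sensitive isolates, since TPEN enters cells and binds other metals. Analyze the two genera separately so that ancestry is less likely to drive gene associations.

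DTPA stays outside cells but also strongly withholds iron, while resin strips several metals that you would need to replace. A full calprotectin titration would require 20 mg or more, so it is better reserved for confirmation.

For that step, request a quote for about 5 mg of wild-type calprotectin, which also withholds manganese, as it does in the host. That would cover roughly ten isolates at three doses, with 2 mM calcium added. If it exceeds your budget, use DTPA with metal add-backs. A custom zinc-only variant is not necessarily a cleaner test. In isolates with staphylopine (cnt) genes, the metals it leaves free may hinder that uptake route and overstate the importance of adcA. This is uncertain outside S. aureus, so use the variant only alongside wild type.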